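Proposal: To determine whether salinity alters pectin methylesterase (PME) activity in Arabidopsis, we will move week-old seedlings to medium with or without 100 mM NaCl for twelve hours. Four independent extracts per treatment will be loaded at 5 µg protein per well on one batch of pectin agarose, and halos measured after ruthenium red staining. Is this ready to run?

Review: Stressed seedlings may yield less protein, but loading by protein mass takes care of that. My concern is that the treatment is a change in the enzyme's surroundings, and the measurement is made after those surroundings have been replaced. Regulation that lasts only while the regulator is present disappears in such a transfer. Here, enzyme from salty walls and enzyme from ordinary walls will work in the same gel, give similar halos, and invite the conclusion that salt does nothing.

In fact, NaCl stimulates Arabidopsis PME in the assay, and in seedlings it probably activates existing enzyme without increasing the amount. Please revise before running. Extract with 500 mM KCl, so that controls receive no NaCl. Divide each extract between gels with and without 100 mM added NaCl, using equal buffer volumes and a boiled control on each, and compare halos within extracts. Keep your present comparison, but report it as extractable activity. Finally, dot-blot wall pectin from both groups with the antibody 2F4, adding a 24-hour harvest, to see whether de-esterification rises in the plant itself.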